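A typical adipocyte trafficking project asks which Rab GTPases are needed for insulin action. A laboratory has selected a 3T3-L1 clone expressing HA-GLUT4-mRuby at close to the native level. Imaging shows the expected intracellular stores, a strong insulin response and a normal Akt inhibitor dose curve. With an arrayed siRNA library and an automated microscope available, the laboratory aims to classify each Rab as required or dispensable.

Calling a gene dispensable requires an assay that responds to gene depletion. A tagged transporter may satisfy every check above and still produce many false negatives. This is documented for only one construct, and the cause is unresolved, so each clone should be qualified as follows.

1. Transfect differentiated reporter and parental cells with siRNAs against about ten regulators, including Rab10, Stx16, Trarg1, Stx6 and Vps45. Verify similar depletion.
2. Apply 0, 0.5–1 and 100 nM insulin for 20 minutes in bicarbonate-buffered medium.
3. Stain parental cells with LM048 while live, cold and glucose-free, then fix. Stain reporter cells for surface HA. Measure surface transferrin receptor and total GLUT4 in both.
4. Divide each signal by its non-targeting counterpart. For each cargo and dose, fit reporter response = intercept + slope × parental response.

The clone passes if its slope approaches one and its scatter matches replicate noise. A flat GLUT4 slope beside a receptor slope near one indicates a reporter fault, and the screen belongs in parental cells. Two flat slopes call for checking transfection and noise. Important negatives always need confirmation on endogenous GLUT4.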